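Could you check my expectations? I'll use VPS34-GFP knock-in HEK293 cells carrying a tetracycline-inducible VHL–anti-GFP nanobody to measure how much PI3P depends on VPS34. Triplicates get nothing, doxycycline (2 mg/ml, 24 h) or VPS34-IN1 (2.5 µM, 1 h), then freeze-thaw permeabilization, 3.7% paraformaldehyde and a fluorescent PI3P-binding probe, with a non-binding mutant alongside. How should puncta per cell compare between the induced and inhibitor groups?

The inhibitor should shut VPS34 down quickly, and degradation should remove most of it over 24 hours, so both ought to reduce endosomal PI3P. Could doxycycline change puncta by itself? At the usual 1–2 µg/ml I wouldn't expect much, but you've written 2 mg/ml. That's roughly 4 mM, about a thousand times the normal dose. A day of that would inhibit mitochondrial translation and probably leave cells rounded, detached or dead. Only the induced group gets it, and the non-binding probe wouldn't reveal a real loss of PI3P from sick cells.

So check whether that's a unit slip, use 2 µg/ml, confirm VPS34 loss by blot, and give the same dose to knock-in cells lacking the degrader.

At 2 mg/ml, the induced counts won't be interpretable. At 2 µg/ml, I'd expect both groups to have far fewer puncta than untreated cells, with the induced group similar to the inhibitor group or somewhat higher if some VPS34 survives.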